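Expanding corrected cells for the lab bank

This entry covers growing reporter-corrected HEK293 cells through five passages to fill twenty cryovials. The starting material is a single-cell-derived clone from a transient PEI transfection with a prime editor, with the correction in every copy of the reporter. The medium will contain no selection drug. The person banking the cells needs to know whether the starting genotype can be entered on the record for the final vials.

It can. Edited fractions fall in mixed, unselected HEK293 reporter pools in the days after a 72-hour reading, especially following PEI, as unedited cells overtake the transfected ones. A fully edited clone contains no unedited neighbors to do the overtaking, so its correction is expected to persist through passaging.

1. Match the flask to the clone's genotyping record. Its single-cell origin and complete correction are what justify carrying the genotype forward.

2. Expand in ordinary medium on the usual splitting schedule. The edit is in the genome and is inherited without a drug or any further editor expression.

3. Handle the clone separately from other lines, as with any stock, to avoid cross-contamination.

4. Perform the normal viability and mycoplasma checks, which apply to every bank. The earlier use of PEI calls for no added editing time course and no allowance for lost yield.

5. Freeze the twenty vials, note the passage number, and enter them in the inventory as fully corrected.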